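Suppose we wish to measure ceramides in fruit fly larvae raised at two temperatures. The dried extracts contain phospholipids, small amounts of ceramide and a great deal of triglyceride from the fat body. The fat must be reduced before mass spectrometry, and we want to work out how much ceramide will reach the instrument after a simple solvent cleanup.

Fix the methanol's water content at 2% before partitioning once against two volumes of hexane. If K is a lipid's hexane-to-methanol concentration ratio, the layers hold amounts H and M with H/M ≈ 2K. The retained share is therefore f = M/(M + H) ≈ 1/(1 + 2K).

For phospholipids, K stays small. For triglycerides, it is already large at 2% water. For ceramides, long or short, it is intermediate and climbs with water, so f drops from its anhydrous value by roughly a quarter at 2% and over half at the conventional 5%. Verify this for larvae by measuring both layers.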